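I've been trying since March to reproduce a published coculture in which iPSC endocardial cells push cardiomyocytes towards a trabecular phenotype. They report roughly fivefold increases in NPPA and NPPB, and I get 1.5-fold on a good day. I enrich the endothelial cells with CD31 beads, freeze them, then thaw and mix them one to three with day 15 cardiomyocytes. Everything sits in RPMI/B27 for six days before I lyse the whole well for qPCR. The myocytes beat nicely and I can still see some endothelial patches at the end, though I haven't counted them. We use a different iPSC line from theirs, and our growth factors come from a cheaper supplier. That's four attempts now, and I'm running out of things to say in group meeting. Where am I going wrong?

My best bet is that too few functional endocardial cells remain in the coculture. Thawing straight into RPMI/B27 is hard on them, and CD31 selects endothelium of any kind. I'd consider these causes in order.

1. The cells may be dying. Use them fresh, or let them recover for two to three days on fibronectin, then mix by viable count. If they still disappear, try a 1:1 ratio and 10 ng/mL FGF2, adding it to controls too.

2. They may not all be endocardial. Compare NFATC1, NPR3, GATA4 and NRG1 with vascular endothelium, before freezing and after recovery. If these start low, titrate the inducing factors for your line and test the authors' supplier alongside yours, starting with BMP10 if you use it. If the vascular marker CLDN5 stays high, try sorting CD144+ LEPR+ CLDN5− cells to enrich for endocardium. Use antibodies against extracellular epitopes and recheck the markers afterwards, as this gate may not suit every line.

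3. The myocytes may have little room to respond. Immature or stressed cells already express plenty of NPPA and NPPB, so match the published age and density, and replate controls identically.

4. Whole-well lysis dilutes myocyte RNA. Normalise to TNNT2 as well as a housekeeping gene, although dilution alone is unlikely to explain the gap at your ratio.

Start by running TNNT2, CDH5 and NRG1 on your existing cDNA, which could give you something for group meeting this week. Then use one myocyte batch to compare myocytes alone, myocytes with 50 to 100 ng/mL NRG1 beta, and cocultures with fresh or thawed cells. Harvest triplicates on days 2 and 6, and count CD144-positive cells in spare wells.

If fresh beats thawed, freezing is the problem. If NRG1 works but neither coculture does, the counts and markers should separate poor survival from wrong identity. If NRG1 also fails, suspect the myocytes or their baseline.

Should everything check out, sort the myocytes before qPCR and ask the authors for their line or a vial of their endocardial cells. Your line may simply give a smaller effect.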